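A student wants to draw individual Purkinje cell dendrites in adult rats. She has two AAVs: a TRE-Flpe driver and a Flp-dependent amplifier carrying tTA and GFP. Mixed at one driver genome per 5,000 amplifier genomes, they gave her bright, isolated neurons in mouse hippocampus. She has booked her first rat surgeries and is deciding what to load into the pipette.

**Should she reuse her mixture?**
No. Labelling starts only when leaky Flpe recombines an amplifier, and that depends on cell type. Mouse Purkinje cells need about 1:30 driver:amplifier, roughly 30–300 times more driver than hippocampus.

**What should she inject?**
She should pilot 1:10, 1:30 and 1:100 with replicates, widening the range if necessary, because the mouse figure is provisional and rats may differ.

**If labelling is crowded, can she dilute everything?**
That risks losing the labelling, because activation falls nonlinearly with genomes per cell. She should keep the amplifier concentrated and reduce only the driver.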